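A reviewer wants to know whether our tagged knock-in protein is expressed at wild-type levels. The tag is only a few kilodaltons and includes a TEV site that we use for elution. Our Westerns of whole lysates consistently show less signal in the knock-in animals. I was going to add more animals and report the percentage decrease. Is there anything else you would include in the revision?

Extra animals cannot tell you whether there is less protein or whether the tagged form is harder to detect. A tag that small can still smear the band and create a convincing false decrease. Your TEV site lets you separate these explanations.

Prepare lysates that have never been heated or exposed to SDS or cysteine-alkylating inhibitors. Set up four conditions by incubating knock-in and wild-type aliquots each with and without TEV. Adjust enzyme and time until the tag is undetectable on your protein and one band remains near the wild-type position. Then denature and run everything together, using an antibody whose epitope survives cleavage.

Integrate each full band region, normalize to loading, and make sure the enzyme has not affected wild-type signal. Show the reviewer the ratio of knock-in to wild-type means for both treatments, with confidence intervals across animals, and base your abundance claim on the cleaved ratio. If the gap closes, it arose in detection. If it persists, expression is probably reduced.

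This advice draws on a single tagged protein, and other tags do lower expression, so include immunostaining against the native protein as well.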